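Integrating an NMR peak is meant to tell you how much of a metabolite a fecal extract contains. But the integral also collects a broad hump, probably from residual macromolecules, that varies between samples and inflates concentrations. What I take from this reading is that an uneven contribution from the sample itself can survive routine correction and pass as analyte.

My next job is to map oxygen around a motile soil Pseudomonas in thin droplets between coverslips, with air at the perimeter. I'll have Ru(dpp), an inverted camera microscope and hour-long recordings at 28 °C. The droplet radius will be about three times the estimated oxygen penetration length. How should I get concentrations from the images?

The cells could be my hump, since their optical effect needn't stay uniform. E. coli in such droplets stop swimming in the anoxic centre, settle and dim the dye, falsely indicating oxygen. I can only suspect this for my organism, which might keep swimming anaerobically. If it does settle, I could overlook the anoxic zone altogether.

The NMR remedies won't transfer: I can't filter out my subject, and scattering loss isn't an added baseline. Well-mixed density standards would miss the layer too.

I'll therefore look for a dense, immotile core using bright field and high magnification. If one appears, I'll mask it frame by frame and convert only the motile shell. Provided that oxygen falls to about zero at its boundary, I'll label the core inferred anoxic.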